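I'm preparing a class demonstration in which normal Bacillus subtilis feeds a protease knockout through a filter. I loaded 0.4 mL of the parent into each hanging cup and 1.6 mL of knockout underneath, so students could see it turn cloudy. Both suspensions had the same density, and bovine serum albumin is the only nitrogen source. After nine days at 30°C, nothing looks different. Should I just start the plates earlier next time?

Reverse the strains before relying on extra time. With matched densities, your knockout's share is its volume over the total: 1.6/2.0, or 80%. At that level, it can absorb so much digested albumin that the parent, which bears the entire enzyme expense, never gets going either.

Here is what I would set up before class.

Put 1.6 mL of parent underneath and 0.4 mL of knockout above. At 20% knockout, both should become cloudy. Keep your original arrangement alongside for contrast.

Include parent cups over plain albumin medium. Growth there would show that the extra liquid alone is not responsible. Add both pairings on glutamate, allowing about three days, to check that the strains are healthy.

Then rehearse several inoculum ratios at two or three albumin levels without moving the strains. Allow nine days and keep reading until each curve flattens, so that slow cultures get a fair chance.

Do make that check, because experience varies between labs. Tell your students that in other microbes, mixtures sometimes catch up with or surpass producers alone.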